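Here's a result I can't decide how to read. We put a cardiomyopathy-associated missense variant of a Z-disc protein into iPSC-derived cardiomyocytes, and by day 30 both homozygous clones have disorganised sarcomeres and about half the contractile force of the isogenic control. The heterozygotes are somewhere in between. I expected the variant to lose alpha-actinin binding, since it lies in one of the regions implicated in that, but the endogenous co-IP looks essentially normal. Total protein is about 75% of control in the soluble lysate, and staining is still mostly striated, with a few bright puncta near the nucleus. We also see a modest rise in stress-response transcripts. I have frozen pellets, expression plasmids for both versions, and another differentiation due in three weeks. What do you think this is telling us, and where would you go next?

My best bet is that the variant destabilises the protein, so some misfolds and aggregates while the rest reaches the Z-disc. That fits the lower soluble level, puncta and stress transcripts, although a 25% drop alone would be a surprising explanation for halving force.

Start by fractionating the frozen pellets. Blot matched proportions of soluble lysate and insoluble material dissolved in 8 M urea with SDS, alongside whole-cell lysate. Z-disc proteins extract poorly anyway, so compare with control carefully. More insoluble protein supports aggregation, whereas a lower total suggests degradation, provided the mRNA is unchanged. Meanwhile, use the plasmids at low expression for a cycloheximide chase, with and without MG132.

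The next possibility is a defect your co-IP misses. It samples only soluble, unloaded protein, and another alpha-actinin-binding region could sustain it even if the variant's own contact is lost. To check, compare wild-type and variant binding in constructs lacking the other regions. Weaker binding overall or loss of another partner also remains possible, so if solubility and turnover are normal, move to FRAP at the Z-disc and comparative IP mass spectrometry.

In the next differentiation, sample around days 10, 20 and 30, co-staining for p62, ubiquitin and BAG3. Puncta that precede disarray would argue against their being debris from failing sarcomeres. Also try adding wild-type protein to homozygotes and variant to controls. Rescue favours loss of function, while damage to controls favours toxicity, a distinction the intermediate heterozygotes can't make.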